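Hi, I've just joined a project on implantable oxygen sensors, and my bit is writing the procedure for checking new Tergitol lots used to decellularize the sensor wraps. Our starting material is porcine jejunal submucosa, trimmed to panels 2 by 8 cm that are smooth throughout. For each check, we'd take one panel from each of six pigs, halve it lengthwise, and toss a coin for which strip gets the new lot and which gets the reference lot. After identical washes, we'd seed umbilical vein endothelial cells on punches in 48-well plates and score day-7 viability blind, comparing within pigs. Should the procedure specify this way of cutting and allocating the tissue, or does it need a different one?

The largest source of unwanted variation is probably the pig, since thickness, fat and matrix composition all affect how detergent enters and washes out. Halving one panel puts both lots on the same animal and the same stretch of gut, so most of that variation cancels in the difference.

I next wonder whether the halves could differ. A lengthwise cut gives two strips of 1 by 8 cm with centres only 1 cm apart, sharing any gradient along the panel. A crosswise cut would put their centres 4 cm apart. There could be a gradient across the width, because vessels enter on the mesenteric side and Peyer's patches lie opposite. But these panels are smooth throughout, which gives me little reason to suspect a lymphoid patch in one half. Whatever subtle difference remains is assigned by the coin, so it adds scatter without systematically favouring either lot.

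Is there enough material? A well in a 48-well plate is about 11 mm across, and a 10 mm strip accommodates a 6 or 8 mm punch, with length for half a dozen or more. The cut edge shouldn't distort treatment either. Submucosa is a fraction of a millimetre thick, so detergent moves overwhelmingly through the faces, and both strips have the same amount of edge anyway.

That leaves replication. Comparing within pigs gives six independent differences, however many punches are seeded. The 95% interval on their mean will extend about one standard deviation of those differences either way, which is reasonable for catching a materially worse lot. Identical washes and blind scoring already close the obvious routes for handling bias.

I would specify the cutting and allocation exactly as proposed: one panel from each of six pigs, halved lengthwise, with a coin toss assigning the strips and the lots compared within pigs. I am confident this gives a fair comparison.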